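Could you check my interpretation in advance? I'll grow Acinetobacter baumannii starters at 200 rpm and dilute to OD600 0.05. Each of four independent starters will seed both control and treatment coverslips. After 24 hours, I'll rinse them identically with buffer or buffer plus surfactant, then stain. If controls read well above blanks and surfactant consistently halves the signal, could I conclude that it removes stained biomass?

Mechanical loss during rinsing is the obvious objection, but your controls get the same rinse.

Starter handling also comes to mind, because earlier growth conditions follow cells into an assay. Unshaken A. baumannii starters give much more biofilm on glass than shaken ones at equal OD, so they are preferred when a heavy film is needed.

To fake a treatment effect, though, that history would have to differ between groups, and each of your starters supplies both. Shaken starters can give usable biofilm, as your supposed controls would show. So yes, the conclusion would hold. Keep your protocol, subtract the blanks, and report the treated-to-control ratio for each starter.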